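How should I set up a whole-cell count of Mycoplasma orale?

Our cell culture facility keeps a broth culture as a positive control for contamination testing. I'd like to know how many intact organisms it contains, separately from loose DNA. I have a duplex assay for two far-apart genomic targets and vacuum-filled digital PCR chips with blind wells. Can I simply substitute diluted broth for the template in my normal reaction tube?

Best answer: I would keep the broth out of that tube. Mycoplasmas have no wall, and master mixes are typically alkaline and may contain detergent. Any organism that ruptures there can send its two targets to different wells and vanish from your cell count, however promptly you load.

Dilute in fresh medium to about one organism per ten wells, and partly fill the chip with that suspension. Next pull in PCR mix, concentrated to finish at 1x, and then seal straight away with oil and cycle. Lysis caused by the reagents now occurs where both targets are already trapped.

Your mean number of organisms per well is ln[q0/(qA × qB)], with q0 the share of fully negative wells and qA and qB the shares negative in each channel. Divide by the suspension volume per well and correct for dilution.

This reasoning comes from gonococci, and I cannot say how large the effect is for your species. Confirm that your medium permits amplification and that the second fill causes no washout. Then compare a dilution series with colony counts and a premixed control.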